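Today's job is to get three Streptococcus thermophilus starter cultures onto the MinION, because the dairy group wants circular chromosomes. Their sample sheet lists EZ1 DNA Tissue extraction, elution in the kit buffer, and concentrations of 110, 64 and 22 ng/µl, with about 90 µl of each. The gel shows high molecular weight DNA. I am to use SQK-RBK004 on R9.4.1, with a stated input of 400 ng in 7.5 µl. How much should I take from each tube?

These reads will come from molecules that a transposase has cut and tagged, and that enzyme works in whatever liquid I add with the DNA. EZ1 eluate is reported to inhibit the preparation above 2 µl per reaction, perhaps because of sodium azide. Even my strongest extract would need 3.6 µl to supply 400 ng, so I have to let volume decide.

The first two tubes each get 2 µl made up with 5.5 µl of nuclease-free water, giving 220 and 128 ng. Roughly 125 ng can be enough for closure, so both go straight in.

The third would give only 44 ng. I will bind that extract to 1× AMPure beads, mix by flicking, wash, and elute in about 20 µl of water. After requantifying, I can use 400 divided by the new concentration, up to the full 7.5 µl.

I am aiming for at least 50× per barcode. The inhibition is not firmly established, so if reads are scarce I will compare several eluate volumes with a bead-cleaned control before raising the input.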